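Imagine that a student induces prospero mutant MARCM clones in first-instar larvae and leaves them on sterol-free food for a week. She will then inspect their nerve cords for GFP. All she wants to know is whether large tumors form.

Question 1: When does GFP give a false impression of regression on this diet?

Answer: It can do so after mid-third-instar induction, when clones arrest and many neuroblasts lose GFP within a week while keeping Miranda.

Question 2: What distinguishes her experiment?

Answer: She induces in the first instar. Such clones keep growing on this food and form large GFP-positive tumors, and spotting those does not require counting every cell.

Question 3: How should she score the cords?

Answer: She should use GFP as planned and record which cords contain large green masses.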